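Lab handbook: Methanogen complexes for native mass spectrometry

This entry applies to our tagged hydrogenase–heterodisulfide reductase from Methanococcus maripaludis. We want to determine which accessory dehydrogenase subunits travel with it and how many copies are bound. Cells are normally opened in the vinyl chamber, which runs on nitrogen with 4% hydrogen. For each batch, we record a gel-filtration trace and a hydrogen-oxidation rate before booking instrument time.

A hydrogen-oxidation rate measures the working hydrogenase and can remain high after an accessory subunit has gone. A tidy trace cannot exclude that loss either.

1. **Split one harvest between the chamber and the open bench.** Chamber hydrogen can reduce the complex and may loosen contacts. In E. coli formate hydrogenlyase, FdhF is almost entirely lost under hydrogen but partly survives in air.
2. **Match lysis, buffers and columns.** Otherwise, you cannot attribute a difference to atmosphere.
3. **Calculate accessory band intensity divided by tagged band intensity in each complex peak.** This corrects for unequal recovery. Verify the bands by peptide mass spectrometry.
4. **Scale up whichever condition retains more, and keep that atmosphere through sample loading.** The precedent is a single enzyme with an unproven mechanism, so air may not help ours. Hydrogen-free anaerobic work would need its own test.
5. **Use anaerobic protein for activity measurements.** Oxygen can damage metal centers even while contacts survive.
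6. **Report the atmosphere with every copy number.** Partial occupancy after purification need not reflect occupancy in cells.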